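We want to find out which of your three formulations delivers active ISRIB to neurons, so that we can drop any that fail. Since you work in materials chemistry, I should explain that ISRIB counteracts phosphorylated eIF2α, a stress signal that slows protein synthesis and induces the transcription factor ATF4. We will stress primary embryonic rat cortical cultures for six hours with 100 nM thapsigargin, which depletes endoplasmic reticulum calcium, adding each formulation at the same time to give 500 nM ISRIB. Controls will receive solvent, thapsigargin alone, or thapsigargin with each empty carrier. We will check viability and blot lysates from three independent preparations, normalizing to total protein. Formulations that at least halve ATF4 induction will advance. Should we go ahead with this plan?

ATF4 could fall without any ISRIB delivery if a carrier killed cells, suppressed translation or absorbed the hydrophobic thapsigargin. The empty-carrier groups and viability checks would reveal these effects, so they need no further controls. ISRIB might also leave its carrier in the medium and enter cells unaided, but that still supplies active drug and is acceptable for a screen meant only to remove failures.

A slowly releasing formulation could be underestimated in six hours. However, ISRIB acts at a few to tens of nanomolar, so releasing even a tenth of the 500 nM dose should suffice, provided that the stress response is one ISRIB can reverse.

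That condition is not assured. Phosphorylated eIF2α inhibits eIF2B, a factor needed to start protein synthesis. ISRIB stabilizes the active form of eIF2B but does not remove the phosphorylation. Once enough phosphorylated eIF2α accumulates, it forces eIF2B into the inhibited form even with saturating drug, and ATF4 is still made. Thapsigargin at 100 nM can drain the calcium store extensively, and six hours also allows ATF4 messenger RNA to accumulate. ISRIB works at comparable doses in many cell lines, but the limit depends on the ratio of phosphorylated eIF2α to eIF2B, which varies with cell type. In these cortical cultures, perfect delivery might therefore reduce ATF4 by less than half. None of the listed controls shows what successful delivery looks like, so an unresponsive assay would be indistinguishable from three failed formulations.

The plan needs one addition before it is used to drop anything. Test freely dissolved ISRIB at 500 nM under the same conditions, lowering thapsigargin if necessary until a clear ATF4 induction is suppressed by well over half, and keep that group in every preparation. The present dose may prove suitable, but the risk of discarding good formulations is appreciable. Once free ISRIB passes comfortably, the halving rule can be applied with reasonable confidence.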